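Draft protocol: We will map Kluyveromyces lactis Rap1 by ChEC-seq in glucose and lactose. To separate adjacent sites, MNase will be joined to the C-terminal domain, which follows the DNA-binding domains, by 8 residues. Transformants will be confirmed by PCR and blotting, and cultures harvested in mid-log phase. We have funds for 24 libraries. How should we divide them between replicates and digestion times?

**Comments:** The allocation assumes that an enzyme tied closely to one domain can act on material held by another. When the first domain stands between them, a short tie may prevent contact, and replication cannot recover a signal that is never made.

In budding yeast, Rap1's C-terminal domain is predicted to lie above the DNA-binding domains, and an 8-residue fusion there cuts undetectably, probably because it falls short. Your protein may behave likewise, giving 24 libraries of background and no visible effect of sugar. Shortening is no safe route to resolution anyway, as it leaves Abf1 and Reb1 patterns essentially unchanged.

1. Build the fusion with the established 33-residue linker, including triple FLAG. Keep the short one only as a side-by-side test.
2. Before booking sequencing, look for calcium-dependent smearing on a gel. Abundant budding yeast factors give this by about 2.5 minutes, well ahead of free nuclear MNase.
3. Spend eight libraries on the long fusion and free MNase at 10, 30, 40 and 60 seconds.
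4. At the time with the best signal over background, use the remaining sixteen for four replicates of both strains in both sugars.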